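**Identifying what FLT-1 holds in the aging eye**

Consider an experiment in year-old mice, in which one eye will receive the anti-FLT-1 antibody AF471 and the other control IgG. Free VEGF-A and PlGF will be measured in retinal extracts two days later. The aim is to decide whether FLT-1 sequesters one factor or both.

Unchanged PlGF would not exclude a bound pool. On preloaded mouse FLT-1-Fc plates, AF471 decreases VEGF-A signal, whereas PlGF-2 signal persists. Whether this reflects receptor binding or sticking to the plate remains unsettled.

Load each ligand onto receptor-Fc and identically blocked Fc-only wells. With ligand maintained, apply antibody or IgG at the expected ocular concentration, then wash, read, and subtract Fc-only signal. Interpret a flat retinal level only if the antibody removes most receptor-dependent signal. Otherwise, try depleting FLT-1 or measuring its complexes before dismissing that ligand.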